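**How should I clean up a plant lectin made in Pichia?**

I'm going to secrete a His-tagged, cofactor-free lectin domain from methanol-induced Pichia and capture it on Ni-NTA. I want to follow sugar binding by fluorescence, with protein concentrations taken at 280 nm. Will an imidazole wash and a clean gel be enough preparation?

Take a spectrum as well. Nanobodies produced this way can carry a yellow pigment despite a clean gel. It survives imidazole and, in people's experience, high salt and Triton X-100. For divalent nanobody fusions, 1% lauryldimethylamine N-oxide (LDAO) removes it with no noticeable protein loss. That hasn't been established for your lectin, so test a portion.

Divide some loaded resin in two, and work in 20 mM Tris, 150 mM NaCl, pH 8.0. Give both halves 20 column volumes with 20 mM imidazole. Give one 20 volumes with 1% LDAO and the other 20 of buffer. Rinse each with 30 volumes of buffer and elute with 300 mM imidazole.

Estimate recovery by gel, since pigment may add absorbance at 280 nm. At matched concentrations, compare sugar binding and spectra, blanking with elution buffer. Measure residual LDAO if your assay is sensitive to it.

If even the concentrated control shows nothing at 350–500 nm, use standard washes. If neither sample binds, troubleshoot that first. If color persists or yield or binding drops, choose another separation. If the color disappears and both hold up, use LDAO for the whole batch.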